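Evidence that a process has begun overstates its success whenever later stages can fail separately. Malaria cysts in a mosquito's gut, for instance, show that infection is established. In hot conditions many such infections never reach the salivary glands, so gut counts exaggerate the number of infectious insects.

Likewise, bacterial numbers rebound in antibiotic-treated mice before a tube-fed donor community has taken hold, and even when none was given. In each case the convenient observation is satisfied more easily than the real goal.

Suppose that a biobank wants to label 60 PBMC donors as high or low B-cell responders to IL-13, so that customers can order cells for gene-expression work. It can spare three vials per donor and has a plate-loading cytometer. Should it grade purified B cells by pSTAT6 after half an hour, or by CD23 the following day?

Customers need the end of the pathway. Phosphorylation corresponds to the gut cyst or the bacterial total, and CD23 to the infected gland or the established community. Grading on the former risks selling poor responders as good ones. Unlike the transplant, these cells are not simply behind schedule: donors differ in a truncated IL-13Rα1 isoform that supports pSTAT6 yet antagonizes subsequent gene induction.

The biobank should grade on CD23. Each sample is cultured for about 24 hours with and without 20 ng/mL IL-13, and the untreated percentage of CD23-positive live B cells is subtracted from the treated percentage. Extremes are retested from another vial, and pSTAT6 is recorded only as a supplementary value.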